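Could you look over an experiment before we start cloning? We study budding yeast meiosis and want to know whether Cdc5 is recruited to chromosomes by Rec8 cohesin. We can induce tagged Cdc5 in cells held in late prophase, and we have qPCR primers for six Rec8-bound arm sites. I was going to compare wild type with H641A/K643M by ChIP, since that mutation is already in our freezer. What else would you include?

Above all, include W517F/V518A/L530A. Your freezer allele loses the two residues that pinch the phosphate but keeps the cleft that holds the peptide. On mitotic cohesin, that costs Cdc5 only about a third to a half of its signal, while disrupting the cleft costs nearly everything. I cannot promise that Rec8 behaves like Scc1, so test both alleles.

Keep wild-type CDC5 for vegetative growth, which the cleft mutant cannot support, under a promoter that is off in meiosis. Induce each tagged version for the same time in your arrest, and check by western blot that they accumulate equally. Process untagged cells too. At all six sites, take ChIP/input and work out (mutant − untagged)/(wild type − untagged).

If only the cleft mutant approaches zero, read the pincer mutant as partially functional. If both do, the pincer mutation suffices here. If neither does, investigate other routes.

Finally, because cleft substitutions might affect folding, seek confirmation through Rec8. Change groups of candidate serines and threonines to alanine, without restricting yourself to Cdk motifs, and make sure that Rec8 still loads.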